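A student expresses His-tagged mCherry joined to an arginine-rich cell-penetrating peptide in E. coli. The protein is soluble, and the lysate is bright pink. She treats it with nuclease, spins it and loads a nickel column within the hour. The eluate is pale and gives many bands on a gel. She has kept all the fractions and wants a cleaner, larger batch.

**Where should she look for the missing protein?**
She should blot the flow-through and wash. Soluble cationic fusions often bind nickel poorly, possibly because the tag is masked, and nuclease and speed may not prevent this.

**What should she change?**
Before centrifuging, she should mix the lysate gently with 0.2% sarkosyl (N-lauroylsarcosine) for 15–18 hours at room temperature. She should also elute with 0.2% sarkosyl present, then dialyze it away.

**Will mCherry survive?**
This mild treatment generally leaves proteins folded, but she should compare fluorescence per mole with an untreated portion.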